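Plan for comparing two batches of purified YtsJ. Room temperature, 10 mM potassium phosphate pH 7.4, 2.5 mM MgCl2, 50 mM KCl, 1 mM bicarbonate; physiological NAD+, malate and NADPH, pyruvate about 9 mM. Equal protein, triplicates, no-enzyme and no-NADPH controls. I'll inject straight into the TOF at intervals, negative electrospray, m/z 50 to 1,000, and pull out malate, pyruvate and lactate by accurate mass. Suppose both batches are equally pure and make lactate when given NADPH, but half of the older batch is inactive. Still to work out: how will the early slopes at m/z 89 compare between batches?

Let's start with what lands near m/z 89. We want lactate at 89.024, and accurate mass can't separate it from isomers such as glyceraldehyde or 3-hydroxypropionate. To distort our comparison, though, an isomer would have to accumulate at a rate comparable to lactate. We have purified enzyme, defined substrates and no obvious route to one, and both batches are taken to make lactate, so we can set that aside.

Next we have 9 mM pyruvate, whose M+2 isotope peak sits near 89.013. At roughly 0.6% abundance, that is equivalent to 50 to 60 µM. A well-resolving TOF separates the 11 mDa gap, and any overlap is nearly constant early on, so it mostly raises our intercept. The no-enzyme control shows us its size.

Then we have phosphate and KCl, which will suppress ionisation considerably. But both batches sit in the same matrix, which barely changes during early turnover, so the same response factor multiplies both slopes and cancels in the ratio. We lose sensitivity, but bias would require the response to differ between runs, for example through salt building up on the source. Alternating the batches and watching the nearly constant pyruvate signal covers that.

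So with equal protein and half as many working sites, we expect the older batch's early, background-subtracted slope at m/z 89 to be about half that of the newer batch. We should fit the initial linear stretch, since the curves may converge as substrate runs down, and we would need lactate standards in this buffer only for absolute rates.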